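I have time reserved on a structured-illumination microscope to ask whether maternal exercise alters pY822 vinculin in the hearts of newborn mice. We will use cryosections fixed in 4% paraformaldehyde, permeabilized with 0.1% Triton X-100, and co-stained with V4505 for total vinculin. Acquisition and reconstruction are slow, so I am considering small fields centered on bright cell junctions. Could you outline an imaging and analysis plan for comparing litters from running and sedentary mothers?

Cropping to vinculin-bright junctions is a common way to save time, but here it would leave much of the specific signal outside the picture. In newborn heart prepared this way, V4505 labels adhesions and pY822 mainly forms cytoplasmic puncta. Better resolution cannot recover what you never imaged, so take fewer, larger fields.

1. Add alpha-actinin to identify myocytes and, if you have a channel for it, N-cadherin to locate junctions. Stain both groups together on coded slides.

2. Include newborn homozygous Y822F heart, in which the puncta are lost, as your specificity control. If it is unavailable, substitute phosphatase-treated sections, which establish phosphate dependence without identifying the protein. Prepare single-stain and no-primary slides as well.

3. Select fields using alpha-actinin, without looking at either vinculin channel. Each should contain complete cell profiles, even if that means tiling.

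4. Collect stacks of equal thickness with fixed illumination and exposure. Reconstruct samples and controls identically, and keep the widefield-equivalent images for intensity measurements.

5. Examine thin projections one channel at a time and then overlaid. Expect many pY822 spots without V4505 staining, and keep them.

6. Derive thresholds from the negative controls, separately for reconstructed and widefield images, and hold them constant across groups.

7. Outline whole myocytes and measure pY822 intensity and puncta number per area. Record the cytoplasmic and junctional contributions, with no requirement for V4505 overlap. Do not convert the two channels into a map of percent phosphorylation, since their local ratio does not measure that.

8. Average cells within pups and pups within litters, because the mother receives the treatment. Then decode the slides and compare the running and sedentary groups on whole-cell pY822.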